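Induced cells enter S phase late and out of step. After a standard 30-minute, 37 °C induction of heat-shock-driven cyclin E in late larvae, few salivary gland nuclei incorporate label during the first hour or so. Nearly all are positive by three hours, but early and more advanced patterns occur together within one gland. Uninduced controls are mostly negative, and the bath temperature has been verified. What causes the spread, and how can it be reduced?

The likeliest cause is the 37 °C shock itself. It blocks normal transcription and suppresses replication, splicing and translation, and cells probably recover at different rates. Shock for 30 minutes at 35 °C instead, which still induces cyclin E but lets transcription resume sooner. Recover at room temperature and dissect about 70 minutes after the shock for the first entrants, or at 90 minutes for nearly all nuclei in early S phase.

Timing may vary with stock and rearing, so give 10-minute EdU pulses to glands taken every ten minutes from 60 to 100 minutes, alongside stage-matched unshocked larvae. Choose the earliest time when nearly all nuclei show early patterns, since complete labelling alone does not establish synchrony.

If entry is still spread out, consider two other causes:

1. Starting state varies with age and position, with distal cells cycling for longer than proximal ones. Use larvae about to pupate from a two-hour egg lay, grown uncrowded, select by gut clearance on bromophenol blue food, and score only one region, such as the distal third.
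2. Cyclin E may reach its threshold slowly or unevenly, even with an accurate bath. Shock larvae without food in moist, ventilated, thin-walled tubes, keeping them below the waterline, and try two transgene copies if expression is weak. Avoid repeated shocks, which add stress and can start a second wave.

To separate these, extend the time course and co-stain for cyclin E. Uniform, early protein with staggered labelling indicates readiness or recovery: a proximal to distal trend favours the former, and earlier entry after a milder shock (36 versus 35 °C, or a shorter pulse) favours the latter. Late or patchy protein that predicts labelling implicates induction. Include shocked larvae without the transgene to show what heat alone does.

If the mixture persists, stage each nucleus by pattern. The earliest show weak labelling with bright sites in puffs and decondensed regions, followed by widespread arm labelling. Label confined to thick bands and the chromocenter is late, and suggests a leftover natural S phase. Harvest within three hours, as induced replication appears to stall in mid S phase and becomes hard to distinguish from natural replication. Hydroxyurea block and release may tighten timing, but only suits experiments that tolerate stalled forks.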